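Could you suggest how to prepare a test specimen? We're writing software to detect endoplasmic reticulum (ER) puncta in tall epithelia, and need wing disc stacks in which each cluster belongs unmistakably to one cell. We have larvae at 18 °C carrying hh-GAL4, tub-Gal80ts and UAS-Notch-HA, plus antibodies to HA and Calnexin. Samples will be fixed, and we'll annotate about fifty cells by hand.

Movement of puncta during a slow stack would normally be a concern, but fixation removes it.

The harder demand is getting isolated objects from a control system that addresses a whole field of cells. Such a system needn't be uniform while it is turning on. Repression probably fails at a different moment in each cell, leaving an interval when a few are labelled and their neighbours are dark. Any product seen then is also newly made.

For you, Calnexin alone would mark every cell, and overnight Notch induction would crowd the posterior compartment and put label on the surface. Either might persuade you that these larvae are unsuitable and that you need clones, when the early interval offers what you want.

Give the larvae only two hours at 29 °C. Although you might expect an empty disc so soon, that is enough to detect HA in single, well-separated posterior cells, with the Notch still in ER puncta around each nucleus. Dissect and fix straight away, because this is effectively the start of a pulse-chase, and an hour back at 18 °C takes the protein to the Golgi. Collect high-magnification stacks from top to bottom of the epithelium, set background on the anterior compartment, and annotate puncta that overlap Calnexin. The yield per disc isn't established, so prepare spares. Reduce the warming time if clusters adjoin, and increase it if none appear.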